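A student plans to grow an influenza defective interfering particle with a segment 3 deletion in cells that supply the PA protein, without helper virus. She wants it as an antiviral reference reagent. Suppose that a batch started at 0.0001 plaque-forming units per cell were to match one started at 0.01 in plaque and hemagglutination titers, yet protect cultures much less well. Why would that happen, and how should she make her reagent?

**1. Can batches with equal titers really differ in protection?**

Yes. Titers count particles without showing whether they interfere. For the segment 1 deletion DI244 in PB2-supplying MDCK cells, very low production multiplicity leaves titers normal, greatly reduces defective RNA and weakens suppression over tenfold. This is established against one strain in culture, so her segment 3 system needs its own comparison.

**2. What would cause the loss?**

The cause is unsettled. Because the cells provide the missing protein, particles without the defective segment might multiply and add to the titer. Alternatively, that segment might be copied or packaged poorly during the longer culture. Weak protection does not distinguish these explanations, but selecting by interference works under either.

**3. What should she do?**

She should produce at 0.1, 0.01, 0.001 and 0.0001, harvesting each batch at peak plaque titer. She then adds 125 μL per million non-complementing cells, includes a medium-only control, and challenges with standard virus at multiplicity 0.01. After counting released virus at 24 hours on non-complementing cells, she should keep the strongest suppressor, whatever its titer or RNA level.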